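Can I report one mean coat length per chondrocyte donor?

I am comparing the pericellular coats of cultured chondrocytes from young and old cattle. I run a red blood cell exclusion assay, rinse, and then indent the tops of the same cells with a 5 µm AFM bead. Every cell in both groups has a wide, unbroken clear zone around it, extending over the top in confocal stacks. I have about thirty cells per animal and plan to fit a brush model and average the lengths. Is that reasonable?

Best answer: The unbroken clear zone over every cell is the detail that matters, because it shows that your bead always landed on a coat. Your plan is fine.

Averaging misleads when some sites are bare, as on dissected vessel walls. The model assigns those sites a spurious short length and a high modulus, so they must be identified and counted separately. With your cells, forcing two classes would only split real coats arbitrarily.

Get the cell modulus E and contact position Z₀ from the high-load end of each curve using F = (16/9)E√R δ^(3/2), where R is bead radius and δ is indentation. Convert to separation with h = Z₀ − Z + d + δ, taking d as deflection and Z as piezo travel toward the cell. Then obtain length L and grafting density N from F = 50k_BT R N^(3/2) L exp(−2πh/L), staying within 0.2 < h/L < 0.9.

Average the log lengths within each cell and then within each donor, and compare ages using animals as replicates.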